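# Staining sperm for measurement without swelling the heads

When you measure sperm in bright field, a stain borrowed from another species can swell the heads, and shorter staining can leave tails too faint to measure. This happens in fresh Russian sturgeon semen with Diff-Quik and plain eosin. Swollen heads measure too large, and processing every slide identically does not remove that bias.

## Why timing is a trap

Standard Diff-Quik (15 seconds in fixative, 10 in solution I, 5 in solution II) swells heads without showing tails clearly. One minute per solution, fixative included, swells heads markedly and stains tails only faintly. Five seconds per solution avoids visible swelling but leaves tails barely visible. On unfixed cells, eosin swells heads at two minutes. Five seconds avoids this but gives poor outlines, and tails are faint either way.

Heads swell because of their time in these solutions, although the responsible ingredient is unknown.

## What to do

For Russian sturgeon, use Spermac:

1. Immerse the smear in the kit's fixative for 5 minutes.
2. Air-dry at 37 °C for 15 minutes.
3. Stain in solutions A, B and C for 1 minute each, washing in tap water after each.
4. Air-dry before imaging.

Expect clear, measurable heads and tails, though fixation may shrink cells slightly. Fixation, drying and washing differ from the other methods along with the dyes, so copy the whole protocol before varying any part.

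Trypan Blue also shows heads well. Mix a drop with 10 µL of semen, smear, leave for 2 minutes at room temperature and rinse in tap water.

## How to check

1. Split one semen sample among your usual stain, Spermac and an unstained, unactivated phase-contrast mount.
2. Measure about 30 heads and tails from each on coded images.
3. Compare with the unstained cells. Larger heads suggest swelling, smaller heads shrinkage, and shorter tails unseen or broken tips. Small differences may reflect drying or phase halos.

## How far it reaches

Sterlet sperm poses similar staining problems, but don't assume that these results carry over to other species or thawed semen. Check first, too, if you fix longer or differently before Diff-Quik, or fix before eosin.

## When the usual stains are still right

In Russian sturgeon, Diff-Quik at five seconds per solution is adequate for simply viewing heads. Eosin-nigrosin remains suitable for scoring membrane integrity, which depends on dye uptake rather than size.

## The decision

To measure heads and tails together in Russian sturgeon, start with Spermac. Elsewhere, keep your usual stain if it matches unstained cells, and switch if only Spermac does.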